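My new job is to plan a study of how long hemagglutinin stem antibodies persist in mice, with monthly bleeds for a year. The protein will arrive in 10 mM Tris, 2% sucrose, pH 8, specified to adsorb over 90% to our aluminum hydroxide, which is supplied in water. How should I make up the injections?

That specification covers just the first link in a chain, and a sound first link can hide a broken later one. I'm reminded of bacteria with edited essential genes, which can show up in early sequencing yet disappear with continued growth.

If I take adsorption as proof of potency, I could spend a year following barely measurable titers. Indeed, this antigen raises weak responses on low-salt alum despite binding well, at least on the limited mouse evidence. Simply combining my stocks would leave ionic strength below about 5 mM.

I'll aim instead for a final 140 mM NaCl with 5 mM Tris and 2% sucrose, pH 8. After checking binding and conformation, I'll run a short pilot of both buffers at 0.1, 1 and 10 µg, with aluminum unchanged, and let serum IgG decide.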